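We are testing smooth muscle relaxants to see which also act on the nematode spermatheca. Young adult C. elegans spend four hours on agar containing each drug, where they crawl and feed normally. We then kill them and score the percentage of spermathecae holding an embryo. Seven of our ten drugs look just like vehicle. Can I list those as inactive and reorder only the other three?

Your worms kept crawling throughout treatment, and that motion might push embryos through a weakened spermatheca. Normal occupancy can coexist with frequent transit failure under immobilization, although the evidence is sparse and comes from RNAi. Reorder the three, but film the seven before dismissing them. Immobilize about ten treated young adults per drug on 5% agarose with 0.05 µm polystyrene beads, and record an early ovulation at one frame per second until exit or for 30 minutes. Count unfinished transits as failures. Drop a drug only if failures and timings match identically mounted vehicle controls, which should almost always succeed.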